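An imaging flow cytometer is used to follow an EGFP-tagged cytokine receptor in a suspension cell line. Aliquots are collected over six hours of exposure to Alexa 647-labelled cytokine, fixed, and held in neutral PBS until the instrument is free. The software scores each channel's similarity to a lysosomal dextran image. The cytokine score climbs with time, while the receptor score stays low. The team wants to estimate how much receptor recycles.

**Question 1. Can the gap between the scores be read as recycling?**

Not yet. Acid leaves Alexa 647 bright but reduces EGFP's fluorescent fraction to about 1/(1 + 10^(6 − pH)), or 9% at pH 5. Lysosomal EGFP may remain invisible despite fixation and holding in PBS. Acquiring more cells only repeats that bias.

**Question 2. What should be run first?**

Split each fixed aliquot, making sure that the dextran is fixable. Incubate half in neutral PBS containing 0.25 mg/mL saponin for 20 minutes at room temperature. Acquire both halves in neutral buffer with unchanged settings, alongside untransfected and cytokine-free controls. Compare background-subtracted EGFP using the same dextran mask definition. This direct check matters because unmasking is sparsely documented and trapped acid is only its suspected cause.

**Question 3. How should either outcome be interpreted?**

Green signal gained inside the mask means that the tag reached lysosomes unseen. Continued darkness means only "not detected after permeabilization". The tag might have been digested, so try receptor immunostaining and lysosomal protease inhibitors before claiming that receptor and cytokine separate.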